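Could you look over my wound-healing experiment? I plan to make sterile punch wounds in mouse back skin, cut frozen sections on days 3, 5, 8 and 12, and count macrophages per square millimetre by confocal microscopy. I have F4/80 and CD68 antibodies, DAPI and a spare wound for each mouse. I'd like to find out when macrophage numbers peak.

Most people would count every F4/80+ or CD68+ cell with an unsegmented nucleus. Those criteria fall short in mouse ears infected with at least one vaccinia strain, where day 5 Ly6G+ cells show both markers and look mainly mononuclear after enrichment. They also accumulate later than monocytes. This hasn't been established for sterile wounds, but if it happens there, it could shift your peak.

Add Ly6G (clone 1A8) to the sections and score it cell by cell in z-stacks. Because crowded cells are hard to tell apart, digest the spare wounds for flow cytometry. Gate viable CD11b+ singlets, exclude CD19, CD90 and NK1.1, and plot Ly6C against Ly6G. Place the F4/80 and CD68 gates using isotype and fluorescence-minus-one controls, then find what proportion of your would-be macrophages carry Ly6G.

On days when very few do, this overlap leaves your counts intact. When many do, tally them separately under their markers. Run the check through day 12, and take your macrophage peak from the Ly6G- counts.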